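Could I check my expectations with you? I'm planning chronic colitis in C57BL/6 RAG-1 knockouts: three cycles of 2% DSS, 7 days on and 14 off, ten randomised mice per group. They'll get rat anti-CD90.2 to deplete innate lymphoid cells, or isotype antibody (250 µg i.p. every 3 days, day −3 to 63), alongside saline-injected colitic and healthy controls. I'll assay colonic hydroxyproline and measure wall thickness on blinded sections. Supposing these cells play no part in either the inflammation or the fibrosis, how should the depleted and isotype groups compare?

Let's start with what our two groups share. Both get DSS, repeated injections and the same load of rat IgG, so handling and nonspecific antibody effects should cancel. We might worry about anti-rat responses over nine weeks, but RAG-1 knockouts have no mature B or T cells, so they won't neutralise the antibody or develop serum sickness.

What doesn't cancel is binding to CD90.2 on other cells. Some colonic fibroblasts carry it, as do enteric neurons, while epithelium is a much less convincing target. Could we alter the wall without involving innate lymphoid cells at all? To shift bulk hydroxyproline or thickness, we would have to remove or reprogram a substantial share of the collagen-producing cells. Antibody depletion works best on cells that phagocytes can readily reach and clear, and matrix-embedded fibroblasts are much poorer targets than lymphocytes. CD90-negative stromal cells can also make collagen. So we can't exclude an effect, but it is probably small beside three rounds of DSS injury.

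If these cells play no part, we should therefore expect the depleted and isotype groups to have similar inflammation, hydroxyproline and wall thickness. Both should resemble the saline-injected colitic mice and exceed the healthy controls. To make that null result informative, we should confirm depletion in the colonic lamina propria using lineage markers, CD127 and transcription factors such as RORγt and GATA3. We can't rely on CD90 staining, because the injected antibody can mask it and CD90-low cells may survive.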